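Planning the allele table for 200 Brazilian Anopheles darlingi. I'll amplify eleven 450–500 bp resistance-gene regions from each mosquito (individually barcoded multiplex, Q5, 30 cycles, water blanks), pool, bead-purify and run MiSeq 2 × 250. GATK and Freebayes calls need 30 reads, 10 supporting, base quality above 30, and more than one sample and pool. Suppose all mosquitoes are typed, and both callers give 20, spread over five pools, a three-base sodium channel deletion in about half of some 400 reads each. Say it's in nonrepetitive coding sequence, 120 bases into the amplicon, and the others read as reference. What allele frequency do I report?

Could sequencing or alignment error create this deletion? Indel errors are rare with Q5 and MiSeq and concentrate in repeats, while misalignment mainly affects repeats and read ends. This site is nonrepetitive and mid-read. Neither those errors nor barcode misassignment would plausibly yield roughly 200 of 400 reads in 20 mosquitoes across five pools while leaving the rest as reference. That is the pattern of real heterozygotes.

The gene is autosomal, so 200 mosquitoes contribute 400 alleles. There are 180 reference homozygotes, 20 heterozygotes (10% carriers) and no deletion homozygotes. Report a deletion allele frequency of 20/400, or 5% (95% confidence interval roughly 3–8%).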